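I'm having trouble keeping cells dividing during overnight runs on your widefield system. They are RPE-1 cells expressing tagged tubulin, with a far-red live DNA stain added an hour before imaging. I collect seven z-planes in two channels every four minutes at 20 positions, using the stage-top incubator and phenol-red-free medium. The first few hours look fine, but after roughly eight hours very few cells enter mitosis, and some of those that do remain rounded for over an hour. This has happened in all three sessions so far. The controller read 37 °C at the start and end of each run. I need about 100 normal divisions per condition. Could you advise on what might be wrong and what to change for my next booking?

The likeliest cause is the DNA stain combined with cumulative light exposure. Far-red stains such as SiR-DNA can cause DNA damage and G2 arrest, which would explain the falling mitotic entry, while the prolonged rounding fits phototoxicity. Omit the stain if tubulin alone lets you score divisions. Otherwise, try 50 to 100 nM without verapamil, or use tagged H2B.

For the next booking, reduce to three planes every five or six minutes, with 2×2 binning and the lowest usable intensity. Make sure the light is off between exposures.

Use that run to separate the causes by including stained and unstained wells, each with regularly imaged fields and distant fields viewed only in transmitted light for the last two hours. If only illuminated fields stop dividing, light is responsible. If stained wells suffer even without illumination, it is the dye. If only stained, illuminated fields fail, it is the combination.

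If everything slows, suspect the chamber. Check CO2 delivery, fill the humidifier and spare wells, and measure the temperature in a dummy well, since the controller doesn't report the medium itself. Seed at 30 to 40% confluence, because RPE-1 cells arrest when crowded.

Healthy cells should reach anaphase about 20 to 30 minutes after nuclear envelope breakdown. If problems persist, pool shorter runs with more positions, after confirming that timing stays steady throughout.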